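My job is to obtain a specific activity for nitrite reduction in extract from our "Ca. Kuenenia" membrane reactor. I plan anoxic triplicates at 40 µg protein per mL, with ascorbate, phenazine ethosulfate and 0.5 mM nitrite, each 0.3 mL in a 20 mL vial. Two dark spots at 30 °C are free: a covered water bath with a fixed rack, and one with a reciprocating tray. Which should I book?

The only real difference is movement. My instinct favours it because the product is a gas, but that is reasoning from one process to the behaviour of a whole mixture. If that process is already fast enough, speeding it gains little, and any side effects remain.

Is it fast enough here? I expect turnover of under 2 µM per minute, and NO should diffuse from a layer about a millimetre deep within minutes. So there may be little to gain. What I couldn't have deduced is that shaking actually lowers activity in Kuenenia assays, although a larger headspace raises it. Support is limited, and neither interfacial protein damage nor trace oxygen uptake has been tested as the explanation. Still, the moving tray could make our biomass look less active than it is.

I'll book the fixed rack and let the headspace take up the NO. At my loading, nitrite should fall by roughly 100 µM per hour, so I'll sample every half hour for two hours and confirm linearity. The blank-corrected slope in µM/s, divided by 0.04 mg/mL, will give nkat/mg. Every vial, blanks included, stays unshaken throughout.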